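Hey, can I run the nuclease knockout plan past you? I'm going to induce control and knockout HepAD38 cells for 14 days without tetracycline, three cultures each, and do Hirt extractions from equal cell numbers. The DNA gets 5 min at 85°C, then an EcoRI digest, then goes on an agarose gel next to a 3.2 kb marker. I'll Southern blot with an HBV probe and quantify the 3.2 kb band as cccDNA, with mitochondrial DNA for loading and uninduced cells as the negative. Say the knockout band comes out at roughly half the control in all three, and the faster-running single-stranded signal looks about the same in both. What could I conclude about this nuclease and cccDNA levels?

I'll start with what ends up in that band. Hirt extraction recovers cccDNA along with protein-free relaxed circular DNA. Heating to 85°C separates the strands of the relaxed circular and linear forms, while the interlocked strands of cccDNA stay together. EcoRI then cuts cccDNA once to give a 3.2 kb duplex, and the single strands run ahead. The uninduced cells check for signal from the integrated transgene.

My main question is whether the separated strands could reanneal and be counted at 3.2 kb. That needs complementary strands to find each other, and viral DNA is very dilute in these extracts. A digest at 37°C is also well below the best temperature for annealing, so my rough expectation is that only a small fraction would pair up. To create a twofold difference, reannealed DNA would have to make up much of the band and differ between the lines. With similar single-stranded signals, I'd expect a similar small contribution in both, which would slightly understate the reduction. Chilling promptly is sensible, and a heated, undigested lane would show any such background.

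I also wonder whether the knockout simply makes less viral DNA or extracts less well. Either would have to approach twofold, and I'd expect that to lower the single-stranded signal too. Its being unchanged, together with mitochondrial normalization, argues against both.

So I'd conclude that losing this nuclease roughly halves the cccDNA accumulated by day 14 in HepAD38 cells, without an obvious change in protein-free relaxed circular DNA. That fits a contribution to converting relaxed circular DNA into cccDNA, though the nuclease isn't essential if the knockout is complete. A single endpoint doesn't separate formation from stability or show direct action on viral DNA, so I'd next try rescue with wild-type and catalytically dead nuclease.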